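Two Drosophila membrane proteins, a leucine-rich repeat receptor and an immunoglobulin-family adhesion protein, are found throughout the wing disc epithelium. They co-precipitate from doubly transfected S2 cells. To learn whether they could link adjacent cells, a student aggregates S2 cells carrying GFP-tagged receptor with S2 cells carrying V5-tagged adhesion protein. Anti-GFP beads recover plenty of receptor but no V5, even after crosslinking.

**Question 1. Has the student excluded a complex between cells?**

No. In the disc, each receptor has adhesion protein beside it in the same membrane, and it may need that company to engage a copy on another cell. Splitting the constructs takes this away unless S2 cells make enough themselves. A crosslinker cannot replace an absent component.

**Question 2. Which samples should she prepare next?**

The essential one pairs cells expressing both receptor and Myc-tagged adhesion protein with cells expressing the V5 version. Tags should be cytoplasmic and spare binding motifs. She should precipitate GFP and probe for V5, since Myc could come from the receptor's own membrane. Alongside, she needs the original pairing and three controls: no receptor, empty-vector neighbours, and populations lysed apart and then combined.

**Question 3. How should she interpret the blot?**

V5 divided by recovered receptor must exceed the last two controls, with the first blank. If only the new pairing passes, it supports an intercellular complex requiring adhesion protein in the receptor's cell, without proving direct binding. If neither passes, association was undetected under these conditions.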